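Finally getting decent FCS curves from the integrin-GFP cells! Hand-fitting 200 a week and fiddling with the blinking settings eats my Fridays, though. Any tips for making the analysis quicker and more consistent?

The biggest saving is to stop fitting the blinking time curve by curve and run everything as a batch. Blinking depends mainly on the fluorophore, its environment and the excitation intensity, so keep the laser power constant. Fit 15 to 20 of your best curves, take the median blinking time (usually several to a few hundred microseconds for GFP), and fix it. Let the blinking fraction float between about 0 and 0.4.

Then use one model throughout. A sensible choice is blinking plus a fast 3D component and a slow 2D membrane component, with the structure parameter fixed from that day's dye calibration. Start the diffusion times near 1 and 50 ms, give them nonoverlapping bounds so they can't swap, and always fit the same lag range, say 1 µs to a few seconds. Keep the blinking time well below the fast diffusion time, because a decay near 1 ms may be integrin moving inside the cell. Check once by doubling the pinhole diameter on a few cells: diffusion times lengthen, while blinking barely changes.

Your vendor software may already apply a saved template to a whole folder. Otherwise, PyCorrFit and FoCuS-point are free and both do batch fitting. A short Python script using lmfit is worth writing if you also want automatic quality checks and summary plots.

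Set your rejection rules once, before comparing conditions. For example, split recordings into 10 second segments, flag those with bright spikes or more than 10 to 15% intensity drift, and average the rest. Also flag fits that hit a bound or leave wavy residuals, then inspect only those and a random handful of the others. Track rejections per condition, since bright events could be real integrin clusters, and keep measurements inside and outside adhesions separate.

Before switching over, run a week of data you've already fitted by hand and check for systematic differences. Put the date, dish, cell and condition in each filename so that per-cell summaries come out automatically. After an afternoon of setup, the weekly job should take around an hour.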